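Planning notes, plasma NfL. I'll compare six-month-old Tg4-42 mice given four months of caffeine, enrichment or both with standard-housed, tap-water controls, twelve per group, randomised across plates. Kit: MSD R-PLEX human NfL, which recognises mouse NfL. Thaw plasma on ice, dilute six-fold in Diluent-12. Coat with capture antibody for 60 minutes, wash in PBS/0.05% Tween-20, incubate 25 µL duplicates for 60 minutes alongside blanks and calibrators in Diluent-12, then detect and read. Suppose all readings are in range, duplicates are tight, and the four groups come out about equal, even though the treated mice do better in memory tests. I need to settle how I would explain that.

I would say that the treatments improved memory without detectably changing plasma NfL, so the benefit need not involve less ongoing axonal damage.

The two measurements track different things. NfL reflects the release of a structural protein from injured axons, balanced against its clearance. Memory performance also depends on how well the surviving circuits work. Caffeine blocks adenosine receptors, and enrichment promotes synaptic plasticity and hippocampal neurogenesis, so either could help a mouse learn while NfL release continues at much the same rate. Plasma also collects NfL from the whole nervous system, so protection confined to a small hippocampal region might barely move it.

Could mouse plasma be distorting a human assay calibrated in diluent? It could shift the absolute concentrations somewhat, but the antibodies recognise mouse NfL, the six-fold dilution reduces interference, and every group has the same matrix. A shared proportional error would leave the ratios between groups intact. To hide a real decrease, interference would have to swamp the NfL signal or differ by treatment just enough to cancel it. I have no reason to expect either in diluted, in-range samples from the same mouse line, and randomisation takes care of plate effects. I will take the similarity at face value.

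I will report the group differences with confidence intervals, using the mouse as the unit, to show how large a change twelve animals per group can exclude. Plasticity remains a proposed mechanism, since I have not measured it here.

My draft wording is: "Caffeine, enrichment and their combination improved memory without a detectable change in plasma NfL at six months, consistent with functional compensation or local protection that is not reflected in this circulating marker."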